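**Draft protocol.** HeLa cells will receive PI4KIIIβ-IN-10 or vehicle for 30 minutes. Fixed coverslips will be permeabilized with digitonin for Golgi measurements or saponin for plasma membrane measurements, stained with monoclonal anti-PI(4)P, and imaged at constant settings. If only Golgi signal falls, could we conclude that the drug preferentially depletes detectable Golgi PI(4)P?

**Comments.** Dividing samples between preparations is worthwhile only if the reagent in use requires it. Carried over to recombinant SNAP-P4C, which shows both pools after warm aldehyde fixation and cold saponin, the habit wastes within-cell comparisons.

This draft uses an antibody, however, and antibodies do largely miss one pool with each detergent. The split is appropriate, and that result would support your conclusion at the population level.

1. Prepare drug and vehicle coverslips for each detergent.
2. Measure the Golgi after digitonin and the plasma membrane after saponin.
3. Express each against its own vehicle control, and compare the changes across independent repeats.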